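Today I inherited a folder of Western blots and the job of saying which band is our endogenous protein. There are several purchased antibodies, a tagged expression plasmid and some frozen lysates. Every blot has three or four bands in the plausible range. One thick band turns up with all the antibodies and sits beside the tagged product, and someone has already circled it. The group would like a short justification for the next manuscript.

I should test every plausible band against verified depletion before endorsing the circle. If the antibodies cover overlapping regions, they may all recognize one abundant bystander. The tag may slow our construct more than its mass predicts and park it beside that bystander. Our protein could then be a thin band lower down.

First, I will draw each immunogen on the sequence and count overlapping ones as a single line of evidence. I will add an antibody to a distant region. Extra bands won't disqualify it, provided it detects the relevant one.

Second, I need an untagged plasmid. I will run its product next to tagged and empty-vector transfections, probing for the protein itself. The untagged lane sets the position. Anything endogenous above the longer tagged form is suspect, assuming similar modification.

Third, I will consult mRNA data for a tissue or stage with high expression, to give weak antibodies a chance.

Fourth comes the step that matters most: equal loads of parental and knockout or knockdown lysate, probed with every antibody. I will measure depletion myself, since even a listed gene-trap knockout can retain full-length transcript.

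Fifth, if there is no clean knockout, I will find a species that diverges within one immunogen. My candidate should vanish with that antibody and persist with one against a conserved stretch. A scarce target needs enriching beforehand, perhaps on phosphate-affinity beads if it is phosphorylated.

I will sign off on a band that tracks depletion, shows up through unrelated regions and runs as the untagged protein does. Bands unmoved by effective depletion get called probably nonspecific. For a doublet, I can check phosphorylation by mass spectrometry of each purified band.

The evidence behind this approach is narrow, coming from one acidic, largely disordered protein. I therefore can't assume a particular tag shift or that lower means genuine. Without my own controls, I will report sizes only.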